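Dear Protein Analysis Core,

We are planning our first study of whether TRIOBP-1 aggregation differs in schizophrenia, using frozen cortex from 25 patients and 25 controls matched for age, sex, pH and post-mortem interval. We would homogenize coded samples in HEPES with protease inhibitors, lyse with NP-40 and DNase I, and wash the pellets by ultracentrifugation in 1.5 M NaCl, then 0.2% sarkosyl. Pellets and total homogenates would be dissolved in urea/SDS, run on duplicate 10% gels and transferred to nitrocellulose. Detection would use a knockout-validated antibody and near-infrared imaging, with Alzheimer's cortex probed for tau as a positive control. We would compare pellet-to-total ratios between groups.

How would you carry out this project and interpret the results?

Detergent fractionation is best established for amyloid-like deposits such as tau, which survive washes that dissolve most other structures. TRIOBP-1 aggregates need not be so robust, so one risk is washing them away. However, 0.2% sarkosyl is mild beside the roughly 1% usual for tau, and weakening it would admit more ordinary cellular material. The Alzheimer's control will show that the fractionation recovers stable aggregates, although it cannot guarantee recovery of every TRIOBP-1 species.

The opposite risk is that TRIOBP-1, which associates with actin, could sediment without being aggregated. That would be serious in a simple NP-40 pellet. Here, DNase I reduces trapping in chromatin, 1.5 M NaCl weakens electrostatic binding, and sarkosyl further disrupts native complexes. But is enough removed, compared with the amount of aggregate? Washes mild enough to spare fragile aggregates may also spare actin filaments, and recovering tau says nothing about their removal. Aggregates are probably a small share of TRIOBP-1, so the surviving functional pool could supply most of the signal. A fall in that pool in patients could hide a gain in aggregates, or even reverse the apparent difference.

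The study should therefore use a harsher preparation, with Triton and dense sucrose washes, overnight salt and DNase, and two rounds of 0.5% sarkosyl. Its stringency should be settled on pilot cortex, strengthening the washes if actin remains detectable and easing them if tau disappears. Only TRIOBP-1 remaining in this validated pellet should be compared between groups as evidence of aggregation.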